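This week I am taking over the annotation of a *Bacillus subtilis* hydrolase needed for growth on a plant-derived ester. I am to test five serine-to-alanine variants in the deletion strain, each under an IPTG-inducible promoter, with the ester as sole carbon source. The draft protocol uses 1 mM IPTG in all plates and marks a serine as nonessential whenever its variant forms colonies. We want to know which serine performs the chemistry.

Colonies at 1 mM IPTG will not be enough for me to clear a residue. I am thinking of BioV, whose catalytic serine mutant keeps a little activity and rescues *E. coli* ΔbioH when induced, presumably because biotin is needed in such small amounts. Supplying all of a cell's carbon takes much more turnover, so my enzyme may escape the problem, but finding out costs only a few plates.

I will streak the five variants, wild type and vector control on ester plates with and without IPTG, and on a permissive carbon source to confirm they are viable. If the wild type grows without IPTG, that is the condition I score. If it cannot, I will step the IPTG up from zero and use the lowest level that works, in the hope of keeping any defect visible.

Suspect variants will be purified and diluted in parallel with the wild type. Any serine whose variant needs IPTG when the wild type does not stays on my catalytic shortlist.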